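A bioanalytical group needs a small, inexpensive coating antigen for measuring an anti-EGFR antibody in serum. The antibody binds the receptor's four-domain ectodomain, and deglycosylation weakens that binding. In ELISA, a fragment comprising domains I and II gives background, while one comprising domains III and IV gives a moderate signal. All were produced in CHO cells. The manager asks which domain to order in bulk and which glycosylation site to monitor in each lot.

**Question 1. Can the purchase be narrowed to domain III or IV?**

No. The choice depends on locating the epitope, and domains I and II remain candidates. Antibodies can bind a lone domain well while ignoring a longer construct that contains it, even from one host. This has been seen too seldom to estimate its likelihood, so obtain small amounts of all four domains, from catalogs where possible. Run them together with both fragments and the ectodomain. Use the antibody's native isotype and preferably two controls with distinct epitopes per domain, as one accessible epitope says little about another.

**Question 2. How should the group find the site to monitor?**

It should first verify sugar dependence using four samples: untreated, mock-incubated, PNGase F-digested, and denatured and reduced. Signal that tolerates denaturation but drops with digestion points to glycans, although partial digestion may leave some behind. It should then compare normal material with material from GnTI-deficient cells, checking for the expected fall in mass. Poorer binding means processed glycans matter.

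Next, it should disable each N-linked site in the binding domain individually, complex-type sites included, and compute R = mutant titration area / wild-type titration area. A low R flags a possible contact, and a high R may indicate unshielding. Site-specific mass spectrometry should show the expected glycan class at flagged positions.

**Question 3. What must be shown before placing the order?**

The flagged sites must matter in the entire ectodomain. The group should mutate them there, one at a time and in combination, and test an ectodomain missing the region. Unaltered binding means that other sites may substitute or that the fragment interaction is incidental. A coating chosen on that basis might measure a different interaction from the one intended. Until this is resolved, the entire ectodomain is the safer coating, and the site should be described only as a probable contact on the isolated domain.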